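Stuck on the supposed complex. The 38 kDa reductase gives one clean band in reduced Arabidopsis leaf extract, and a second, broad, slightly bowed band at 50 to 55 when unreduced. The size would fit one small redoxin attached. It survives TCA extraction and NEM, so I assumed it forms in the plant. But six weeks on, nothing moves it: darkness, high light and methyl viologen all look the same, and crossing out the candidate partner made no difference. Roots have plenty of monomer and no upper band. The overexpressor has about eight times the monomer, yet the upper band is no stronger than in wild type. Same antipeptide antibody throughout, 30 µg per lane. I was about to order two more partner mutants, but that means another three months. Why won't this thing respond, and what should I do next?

Your upper band is most likely the Rubisco large subunit binding antibody nonspecifically. It runs at 50 to 55 kDa, is broad and bowed at 30 µg, and is absent from roots. It also wouldn't increase in your overexpressor or respond to those treatments. With some antibodies, Rubisco background is stronger without reductant, so it can vanish from the reduced lane just as a complex would. Surviving TCA and NEM says nothing about identity, and almost any 38 kDa protein plus a small redoxin would land near Rubisco.

Hold off on the mutants. Today, lay the blot over its Ponceau image and see whether the band matches Rubisco's position and curve. Then run wild type, overexpressor and, if available, a reductase null, reduced and unreduced, at 5, 10 and 30 µg. A band that persists in the unreduced null isn't your protein. Include a secondary-only strip of unreduced extract to see which antibody is responsible.

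Without a null, deplete Rubisco from a native, NEM-treated extract using about 0.1% protamine sulfate, and see whether the band leaves with it. If the overexpressor is tagged, probe for the tag too. Peptide competition is less decisive because it can also block cross-reactions.

A real complex limited by a leaf-specific partner is a distant second. Pursue it only if the band disappears in the null or releases 38 kDa protein when excised, reduced and rerun. Otherwise, load less, affinity-purify the antibody and look for redox changes in the monomer with a thiol shift assay.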